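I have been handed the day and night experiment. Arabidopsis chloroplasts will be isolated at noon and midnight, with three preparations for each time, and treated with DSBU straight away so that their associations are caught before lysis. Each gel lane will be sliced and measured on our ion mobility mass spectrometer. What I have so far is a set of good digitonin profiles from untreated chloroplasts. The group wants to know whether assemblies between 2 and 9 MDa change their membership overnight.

My instinct is to reuse digitonin, but those good profiles came from unlinked material. Once DSBU has reacted inside the organelle, much of what I want will stay in the pellet. Falling back on dodecyl maltoside would give me mostly things below 2 MDa. If the links are holding the partners together, I can afford SDS.

So I will treat chloroplasts at 0.3 µg chlorophyll per µL with 1 mM DSBU for two hours, then bring them to 1% SDS for 20 minutes, all at room temperature. After two minutes at 20,000 × g, I will load 20 µg chlorophyll equivalents on a large-pore gradient gel. My cathode buffer needs 0.1% SDS, and I will leave Coomassie out of both sample and buffer.

I also want an unlinked SDS lane for each harvest time, to see whether the heavy signal depends on DSBU. This approach has had little testing, so I will check summed iBAQ and cross-link counts per slice before committing every preparation. Any masses I report will be apparent ones.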